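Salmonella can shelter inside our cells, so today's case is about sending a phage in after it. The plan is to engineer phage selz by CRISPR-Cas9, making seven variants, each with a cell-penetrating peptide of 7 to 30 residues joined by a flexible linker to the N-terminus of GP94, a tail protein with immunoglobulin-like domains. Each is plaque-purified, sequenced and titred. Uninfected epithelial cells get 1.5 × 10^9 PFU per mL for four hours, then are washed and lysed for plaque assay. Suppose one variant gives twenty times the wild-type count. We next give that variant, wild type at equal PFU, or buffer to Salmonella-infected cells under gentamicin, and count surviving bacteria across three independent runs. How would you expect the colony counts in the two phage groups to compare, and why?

I'll begin with how many phage reach each cell. Assuming a millilitre over roughly 500,000 cells, the dose is about 3,000 PFU per cell, so the supply will not run out. Only a tiny fraction enters. If, for illustration, wild type leaves 10^4 PFU per well, the variant leaves 2 × 10^5, or 0.02 versus 0.4 per cell. At that scale delivery is limiting, and a twentyfold gain should matter.

Those phage must still meet bacteria. Some remain on the surface or in endosomes, while many Salmonella sit in separate vacuoles and grow slowly. Endosomal traffic does reach those vacuoles, however, and some bacteria grow rapidly in the epithelial cytosol. A lytic cycle of roughly an hour or less in growing bacteria allows local amplification within a several-hour treatment. I expect this to cap the killing without abolishing it.

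Could the tail fusion impair the phage? Immunoglobulin-like domains are usually accessory surface features, and the variant has been plaque-purified and titred, so it demonstrably infects and replicates. Dosing by PFU already absorbs plating differences. A somewhat smaller burst or slower adsorption is possible, but it would have to be severe to cancel a twentyfold advantage.

I also wonder about phage killing bacteria after I lyse the cells. With roughly 2 × 10^5 PFU per mL of washed lysate and an adsorption constant near 2 × 10^-9 mL per minute, only about 1% of bacteria would be hit in half an hour. Even tenfold more phage would have a small effect, so prompt, cold dilution should suffice.

I therefore expect fewer colonies with the variant than with wild type, which should sit close to buffer, because more infectious phage reach the intracellular bacteria. The reduction should be far smaller than twentyfold, roughly twofold as a working estimate, with plenty of survivors in compartments the phage never reaches.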